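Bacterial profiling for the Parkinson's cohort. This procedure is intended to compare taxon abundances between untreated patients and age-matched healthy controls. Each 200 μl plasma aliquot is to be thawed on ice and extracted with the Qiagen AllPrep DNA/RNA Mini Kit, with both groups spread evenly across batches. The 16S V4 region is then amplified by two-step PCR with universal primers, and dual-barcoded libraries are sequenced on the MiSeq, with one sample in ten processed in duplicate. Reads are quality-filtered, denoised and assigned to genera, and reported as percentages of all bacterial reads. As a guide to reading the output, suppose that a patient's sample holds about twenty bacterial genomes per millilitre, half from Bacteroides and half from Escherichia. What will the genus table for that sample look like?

At twenty genomes per millilitre, a 200 μl aliquot contains about four genomes, or roughly twenty to thirty 16S copies. Extraction losses and use of only part of the eluate leave a few copies at most for PCR, and possibly none.

Universal primers also amplify bacterial DNA from columns, water, polymerase and handling. That background would be negligible against stool, but it can amount to roughly tens to thousands of copies per reaction and will swamp this plasma signal. Balanced batches prevent it from tracking diagnosis but cannot recover the true proportions, and duplicates may agree simply because they share contaminants.

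Extraction blanks, no-template controls and 16S qPCR are needed in every batch, and samples that do not clearly exceed the blanks should be reported as below detection.

The table will not show a 50:50 split. It will mostly list contaminants, typically genera such as Ralstonia, Pseudomonas, Sphingomonas and Cutibacterium, varying by reagent lot. Bacteroides will be minor, erratic or absent, and any Escherichia could have come from the reagents themselves.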